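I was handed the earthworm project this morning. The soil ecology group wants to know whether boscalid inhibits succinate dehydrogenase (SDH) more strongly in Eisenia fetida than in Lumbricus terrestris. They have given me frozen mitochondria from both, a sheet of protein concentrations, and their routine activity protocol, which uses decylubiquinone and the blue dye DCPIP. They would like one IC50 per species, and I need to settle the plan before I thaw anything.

I should measure succinate:cytochrome c reductase with no quinone added. Boscalid binds the quinone site, so their decylubiquinone would compete with it and inflate the IC50s, perhaps unequally between worms. I'll dilute both preparations to similar uninhibited SDH activity, since equal protein won't guarantee that. Then I'll titrate boscalid with cyanide and rotenone present, read at 550 nm, and fit the malonate-sensitive rates. My signal also passes through complex III, so I'll repeat each curve on glycerol-3-phosphate, which uses the same native quinone but bypasses SDH. A much higher IC50 there lets me attribute the inhibition to SDH.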